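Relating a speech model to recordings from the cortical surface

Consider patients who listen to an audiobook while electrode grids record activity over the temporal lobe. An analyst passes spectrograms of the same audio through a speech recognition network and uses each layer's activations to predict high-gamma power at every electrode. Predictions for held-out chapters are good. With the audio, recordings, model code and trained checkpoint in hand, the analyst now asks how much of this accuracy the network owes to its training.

Build the untrained control by instantiating the architecture with its default initialization. Load neither trained weights nor learned normalization statistics, leave fixed preprocessing unchanged, and repeat with several seeds.

Permuting the trained weights may look fairer, since it preserves their distribution. However, default weights usually form small, full-rank matrices that transmit most of the input. Trained weights tend to be larger, and once permuted they can destroy stimulus information, probably by driving units into saturation. Any signal that follows the sound then becomes harder to predict, and training receives credit for the difference.

Next, verify the control. Regress high-gamma power directly on the network's input, using the same fitting procedure and time lags. The first untrained layers should score about as well. If they do much worse, inspect them for saturated or silent units before continuing.

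Fit a strong spectrogram baseline too, selecting on validation data from candidates that include a cochleagram and a log-mel spectrogram. Uncompressed amplitudes set the bar too low. A sound control may miss this baseline if it receives waveforms or a poorer spectrogram, which is why the previous check uses its own input.

Report the benefit of training as the trained score minus the re-initialized score, together with the baseline. Expect far less benefit with spectrogram input than with waveforms, where the network probably also gains by learning a spectrogram-like representation.

If permuted scores already exist, separate their gap into two terms:

trained − permuted = (trained − re-initialized) + (re-initialized − permuted).

Only the first is improvement over an untrained network. The second reflects the choice of control. Direct evidence on its size is thin and comes from spiking data. It depends on the stimuli and may vary with activation functions and normalization, so measure it on your own recordings. If it is near zero, either control gives the same conclusion. Permutation also remains a valid test of whether the weight distribution alone suffices for prediction.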